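A peptide that sticks to assay wells containing no target is easily dismissed as unselective. Yet when it is displayed on a phage, the stickiness can depend on the long, tagged linker holding it, and subside with a short spacer. The mechanism is unknown, but the point is general: a molecule with an appendage can associate with things that it otherwise ignores.

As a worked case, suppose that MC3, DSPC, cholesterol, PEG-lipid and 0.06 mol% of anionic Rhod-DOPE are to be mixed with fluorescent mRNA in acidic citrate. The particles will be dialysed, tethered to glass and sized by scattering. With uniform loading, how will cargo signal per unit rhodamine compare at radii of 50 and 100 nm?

Again a derivative is being read as though it were the parent, although its appendage may change what it associates with. DOPE corresponds to the peptide, and its dye-bearing headgroup to the linker. Treating it as an ordinary shell lipid predicts a twofold higher ratio in the larger particle, so an equal ratio would be misread as half the RNA concentration.

Expect nearly equal ratios nonetheless. It is a particular property of these particles that premixed Rhod-DOPE scales with volume, probably because cationic MC3 gathers the negative dye into the core as it gathers mRNA. Both signals rise about eightfold. To obtain cargo per area, substitute a labelled PEG-lipid, and verify that its signal rises about fourfold over the same radii.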